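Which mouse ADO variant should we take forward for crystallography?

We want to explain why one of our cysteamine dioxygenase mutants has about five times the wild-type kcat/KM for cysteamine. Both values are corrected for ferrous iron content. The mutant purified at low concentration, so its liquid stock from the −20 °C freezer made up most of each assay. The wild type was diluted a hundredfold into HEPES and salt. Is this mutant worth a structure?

Ranking variants by fitted efficiency assumes matching solvents, and yours differ. A stock that stays liquid at −20 °C probably contains concentrated glycerol. That activates mouse ADO, raising kcat/KM roughly fivefold at 40% and sevenfold at 55%, apparently by encouraging bidentate cysteamine binding. It could explain your whole advantage.

Check the storage recipe, exchange both proteins into one buffer and remeasure each at 0 and 55% glycerol. This also checks an effect whose evidence is still sparse. Leave out sucrose, PEG-200 and BSA, which inhibit. Pursue the structure if the advantage survives.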